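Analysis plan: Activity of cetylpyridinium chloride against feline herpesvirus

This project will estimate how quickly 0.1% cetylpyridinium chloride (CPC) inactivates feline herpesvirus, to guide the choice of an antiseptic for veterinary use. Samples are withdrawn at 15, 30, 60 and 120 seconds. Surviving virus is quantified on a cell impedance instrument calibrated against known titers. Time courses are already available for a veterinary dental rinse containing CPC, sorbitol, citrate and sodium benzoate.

The primary estimate will come from new time courses with CPC alone. The existing curves describe only the rinse and probably understate CPC, because benzoate can inhibit it. Additional time points would not remove this bias.

We will obtain ingredient amounts and compare them using mM = 10,000 × percent (w/v) / molecular weight. Concurrent arms will comprise CPC, CPC with benzoate, CPC with citrate, vehicle and rinse, matched for concentration, pH and organic load. Spin columns will end exposure, and recovery and cytotoxicity controls will define each arm's reporting limit.

At each time, reduction will equal log10(control titer / treated titer), using identically processed controls. We will declare antagonism when an excipient lowers the reduction beyond variation between runs. Pairs that both reach the limit will be compared earlier or retested diluted. Disagreement between the reconstructed mixture and the rinse will prompt a CPC assay and further additions.

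Support for benzoate antagonism is narrow and does not cover this virus, so no effect size will be assumed. We will make no claims about duration of action in animals.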